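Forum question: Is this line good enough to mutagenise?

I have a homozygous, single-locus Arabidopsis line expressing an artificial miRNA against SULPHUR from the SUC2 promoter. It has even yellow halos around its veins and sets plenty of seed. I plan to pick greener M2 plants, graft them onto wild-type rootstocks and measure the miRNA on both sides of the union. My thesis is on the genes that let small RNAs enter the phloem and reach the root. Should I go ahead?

Best answer: Yes. SUC2 causes trouble when halos are used to judge local cell-to-cell spread. Phloem delivery, fed mostly through primary plasmodesmata, can keep veins bleached even when secondary plasmodesmata are defective, so that question calls for the epidermal ATML1 promoter.

You are studying phloem entry and transport, which is just what SUC2 reports. Mutagenise the line and graft as planned. Compare each candidate's rootstock/scion miRNA ratio with the parent's, including candidates with less miRNA overall. A lower ratio suggests impaired transport, whereas reduced production alone should change it little.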